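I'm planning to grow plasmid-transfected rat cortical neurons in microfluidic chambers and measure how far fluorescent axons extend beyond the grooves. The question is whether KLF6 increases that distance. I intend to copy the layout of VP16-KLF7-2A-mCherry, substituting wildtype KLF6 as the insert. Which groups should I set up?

Make your main group untagged KLF6, mixed 4:1 with a separate EGFP plasmid, against a matched EBFP control. In short neurite assays on these neurons, KLF6-2A-mCherry underperforms untagged KLF6 and can appear inactive. The reason is unknown. Expect most of the benefit to go, though evidence for that amount is slim.

The KLF7 construct's reported success doesn't validate yours. Chambers need their own check, so if you want the linked version, add it as a third group and compare it directly with untagged KLF6. Base your answer on the untagged group.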